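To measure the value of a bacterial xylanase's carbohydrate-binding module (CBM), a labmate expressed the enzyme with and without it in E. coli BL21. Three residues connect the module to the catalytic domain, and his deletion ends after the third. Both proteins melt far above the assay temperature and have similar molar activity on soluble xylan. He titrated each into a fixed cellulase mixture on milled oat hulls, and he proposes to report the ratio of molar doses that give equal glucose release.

His comparison is sound. Deleting a CBM can exaggerate its benefit when a long, glycosylated linker stays behind and handicaps the enzyme on biomass. Reports of that effect vary, so anyone with such a linker should check it against a bare catalytic domain. Here the connector is only three residues long, and this host does not glycosylate it. His deletion is already effectively the bare domain, and another truncation would add nothing. He should report dose(deletion)/dose(full-length) as planned, at several glucose targets and with uncertainties.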